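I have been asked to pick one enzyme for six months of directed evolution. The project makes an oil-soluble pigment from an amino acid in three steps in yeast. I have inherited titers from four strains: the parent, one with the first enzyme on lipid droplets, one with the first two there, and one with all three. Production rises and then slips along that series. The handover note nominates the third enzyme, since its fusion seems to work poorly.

I should build singly anchored strains before choosing a target. The third fusion has only been tested beside two others, and if they compete for droplet space, an excellent fusion could look defective.

Its substrate is the greasiest, so I will anchor it alone, once facing the oil and once facing the cytosol. I will compare those strains with the parent and the existing single fusion, then combine only winners. Evidence for a crowding penalty is mixed, so I must check combinations against my best single. Then I can look for the limiting enzyme in the strongest strain.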